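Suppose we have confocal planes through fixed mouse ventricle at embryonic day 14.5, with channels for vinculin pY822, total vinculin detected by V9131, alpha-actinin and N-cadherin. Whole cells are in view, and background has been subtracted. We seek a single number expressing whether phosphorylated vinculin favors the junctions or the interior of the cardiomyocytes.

In this tissue, V9131 labels adhesions but misses cytoplasmic pY822 puncta, perhaps because their conformation differs. Write the phospho-signal as P = M + U, where M overlaps V9131 and U does not. Masking on V9131 returns only M, although U dominates, so it makes pY822 look adhesion-bound by construction. The regions must therefore come from other markers. Let J be mean pY822 on N-cadherin and C its mean in the remaining alpha-actinin-defined cell area. Then J/C measures junctional enrichment. Since overlap cannot authenticate U, confirm its loss in Y822F tissue.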